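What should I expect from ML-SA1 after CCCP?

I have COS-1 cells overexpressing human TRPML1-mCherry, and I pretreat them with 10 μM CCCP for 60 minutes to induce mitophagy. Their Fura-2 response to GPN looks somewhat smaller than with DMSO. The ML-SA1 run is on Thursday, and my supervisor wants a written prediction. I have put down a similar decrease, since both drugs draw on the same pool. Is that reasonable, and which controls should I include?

I would predict a larger ML-SA1 peak. CCCP generates mitochondrial ROS, which persistently increase TRPML1 opening. An hour of extra leak can explain your smaller GPN response, but the sensitized channels also respond more strongly to agonist.

The peak depends on release outpacing clearance, and release is roughly proportional to channel number × open probability × driving force. Purely as arithmetic, twice the open probability with 80% of the driving force gives 60% faster release. Overexpression does not automatically make store content the limiting factor.

On Thursday, first find an ML-SA1 dose well short of saturation. Then run it and GPN on different coverslips from one plating, in Ca²⁺-free saline containing 1 mM EGTA. For each drug, calculate (CCCP peak − its baseline)/(DMSO peak − its baseline).

A GPN ratio under one and an agonist ratio over one point to sensitization with continuing leak. If both are under one, depletion is likely and could be masking sensitization, especially if stores are almost empty. If only the agonist ratio drops, consider channel inhibition or loss.

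Follow up with whole-endolysosome recordings, where the pipette sets the luminal solution. Your transfected cells should show more basal current, while untransfected cells should show more agonist-evoked current. Adding 5 mM N-acetylcysteine or substituting zebrafish TRPML1.1, which senses agonists but not oxidants, should mostly eliminate the basal increase. Those controls rest on current recordings, so check how they behave in imaging. For blockade, you may need as much as 50 μM ML-SI3.

Also measure lysosomal pH and try CCCP acutely before attributing anything to proton transport. I would expect neither direct activation nor an obvious LysoTracker change, though that dye misses small shifts.

In your write-up, say that luminal depletion is inferred and that GPN may mobilize ER calcium. The prediction does not extend to constitutively open mutants, TRPML2, TRPML3 or TPC2.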